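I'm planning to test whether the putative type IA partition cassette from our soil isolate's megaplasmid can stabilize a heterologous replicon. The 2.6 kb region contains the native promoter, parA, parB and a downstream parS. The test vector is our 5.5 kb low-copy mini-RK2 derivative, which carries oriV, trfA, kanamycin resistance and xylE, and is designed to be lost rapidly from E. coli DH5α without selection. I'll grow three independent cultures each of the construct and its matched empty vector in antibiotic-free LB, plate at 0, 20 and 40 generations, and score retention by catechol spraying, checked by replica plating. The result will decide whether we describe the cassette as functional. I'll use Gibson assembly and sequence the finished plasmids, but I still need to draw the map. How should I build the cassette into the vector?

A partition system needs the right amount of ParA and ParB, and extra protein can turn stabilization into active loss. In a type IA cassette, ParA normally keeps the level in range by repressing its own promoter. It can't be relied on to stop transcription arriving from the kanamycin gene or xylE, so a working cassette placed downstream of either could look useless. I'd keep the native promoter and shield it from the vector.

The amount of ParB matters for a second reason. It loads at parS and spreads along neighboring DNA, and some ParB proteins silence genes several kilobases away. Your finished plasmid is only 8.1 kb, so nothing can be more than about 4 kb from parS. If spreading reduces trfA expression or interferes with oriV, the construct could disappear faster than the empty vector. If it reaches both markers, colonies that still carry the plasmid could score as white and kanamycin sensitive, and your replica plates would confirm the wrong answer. Terminators will deal with incoming transcription, but they won't stop spreading, and this circle offers little distance. Could something physically bar the way? Since ParB moves along the DNA, a tightly bound repressor on either side of parS should help confine it. That only works while the sites are occupied, so I wouldn't trust the host's supply of repressor to be enough.

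I'd therefore put the whole cassette, with its native promoter and shielding terminators, between two high-affinity lac operators, and add lacIq to the backbone to provide plenty of LacI. Everything the assay depends on, meaning oriV, trfA, the kanamycin gene and xylE, goes outside the operators. Leave lac inducers out of both broth and plates, because they would lift the barriers.

Build the empty vector identically apart from the cassette, and compare their copy numbers by qPCR in case ParB still reaches the replication region. With similar copy numbers, clearly better retention would justify calling the cassette functional. A negative result would apply only to this replicon in E. coli.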